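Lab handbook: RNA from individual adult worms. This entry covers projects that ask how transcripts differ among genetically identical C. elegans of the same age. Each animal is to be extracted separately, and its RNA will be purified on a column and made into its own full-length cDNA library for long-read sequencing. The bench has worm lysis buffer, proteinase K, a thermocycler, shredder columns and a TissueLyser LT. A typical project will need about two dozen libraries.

Chill each worm in RNAlater on dry ice and bead-mill it in RLT buffer, with no heated digestion. Heating worms in detergent and proteinase K buffer before shearing gives degraded RNA, whether you use the shredder columns or the mill. The yield is about the same, so concentration will not warn you.

1. Practice steps 2 to 6 on three pools of about 30 worms, each in 30 µL of RNAlater. Measure yield and aim for an RNA Quality Number (RQN) of at least 8. Pools are needed because one worm gives too little RNA for routine integrity measurements. Expect about 10 with this procedure, whereas digestion gives about 5.
2. Precool a 2 mL tube containing one 5 mm stainless steel bead on dry ice, and add one worm in 10 µL of RNAlater. Do not drop the RNAlater or the chilling. The damage could come from the digestion buffer, from heating RNA with magnesium or from lacking RNAlater's protection, and the complete procedure avoids all three.
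3. Keep the tube on dry ice for 15 minutes, then at room temperature for 2 minutes.
4. Add 600 µL of RLT and mill in the TissueLyser LT for 4 minutes at 50 Hz. This breaks the animal open without digestion.
5. Spin for 3 minutes at 16,873 × g to pellet debris. Mix the supernatant with one volume of 70% ethanol so that the RNA will bind to the column.
6. Purify on an RNeasy Mini column and elute in 30 µL of water.
7. Once the practice pools pass, extract your individuals with a control pool alongside them. The pool supplies the integrity reading for that batch.
8. Make cDNA and inspect each worm's size profile, since the pool cannot reveal a mishap in one tube. Sequence the individuals with good profiles from batches whose control reaches an RQN of 8.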